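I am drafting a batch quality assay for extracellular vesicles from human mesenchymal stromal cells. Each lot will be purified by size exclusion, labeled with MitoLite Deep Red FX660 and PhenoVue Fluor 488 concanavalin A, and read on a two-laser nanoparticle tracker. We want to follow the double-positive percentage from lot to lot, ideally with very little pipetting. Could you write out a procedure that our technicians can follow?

Build the assay around two separate additions, with MitoLite before concanavalin A (ConA). A combined mix would save a step, but with vesicles from JAr medium and bovine follicular fluid, co-incubation erases most or all of the MitoLite signal in nanoparticle tracking, even though the dyes have different targets. Double positives go uncounted as a result. In those materials, staining with MitoLite first keeps about two thirds to nearly all of each channel's positives. Stromal cell vesicles may or may not behave identically, so begin with that order and qualify it on one lot.

1. Adjust the lot to approximately 1 × 10¹⁰ particles/mL in PBS.
2. Titrate the dyes individually for your vesicles and optics. Start around 1:50 in PBS for the MitoLite working solution and 480 nM for ConA.
3. Pipette 1 µL of MitoLite into 10 µL of sample and incubate at room temperature, protected from light. Use one hour for now, as the ideal gap has yet to be settled.
4. Add 1 µL of ConA to the same tube without washing, and incubate until the total reaches two hours.
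5. In parallel, prepare replicate tubes with each dye alone, substituting PBS for the omitted dye so that volumes, doses and exposure times agree. Also take a tube without vesicles through both dye additions.
6. Bring every tube to 1 mL with PBS, then acquire scatter, green and far-red measurements.
7. Calculate each positive fraction as fluorescent concentration divided by scatter concentration, and compare the two-dye value with its one-dye counterpart.
8. If either falls short by more than the replicates vary, treat the double-positive percentage as too low. Try lowering the ConA dose or extending the MitoLite incubation, and repeat the comparison.

Once you have chosen the doses and timing, write them into the technicians' procedure and require MitoLite to go in first for every lot.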